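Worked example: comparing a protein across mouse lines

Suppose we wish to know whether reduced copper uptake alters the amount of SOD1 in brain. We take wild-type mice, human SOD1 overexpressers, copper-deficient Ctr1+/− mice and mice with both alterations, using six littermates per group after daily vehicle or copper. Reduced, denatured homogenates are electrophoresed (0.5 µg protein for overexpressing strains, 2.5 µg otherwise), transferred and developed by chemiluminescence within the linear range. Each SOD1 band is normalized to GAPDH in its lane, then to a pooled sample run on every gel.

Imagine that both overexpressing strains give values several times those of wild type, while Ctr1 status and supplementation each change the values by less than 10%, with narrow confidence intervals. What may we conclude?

The first thing to notice is that the overexpressing strains were loaded with one fifth as much protein as the others. This is deliberate, because at equal loading their SOD1 bands could saturate before the wild-type bands were comfortably measurable.

Does the unequal loading distort the comparison? Loading one fifth as much reduces both SOD1 and GAPDH fivefold, so their ratio is unchanged. For example, a brain with five times the normal SOD1 would give a band like that of wild type, alongside one fifth of the GAPDH signal, and the ratio would correctly read five. This would fail if bands were saturated or lost in background, but detection here is within the linear range. The pooled sample then puts all gels on a common scale. No further correction is needed, and multiplying by five would count the dilution twice.

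The comparisons that address the copper question are also made at matched loading. Ctr1+/− mice are compared with wild type at 2.5 µg, and mice with both alterations are compared with overexpressers at 0.5 µg. Each pair expresses the same forms of SOD1, so any preference of the antibody for the human or mouse protein affects only the exact fold difference between the pairs. The narrow confidence intervals make the small differences informative, since they exclude a large effect.

We may conclude that the transgene raises brain SOD1 substantially, by several times as measured with this antibody, and that neither losing one Ctr1 copy nor supplementing copper appreciably changes the amount under these conditions. The measurement is of total SOD1 protein, as expected for a denaturing blot, and on that measure reduced copper uptake has little or no effect at either expression level.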